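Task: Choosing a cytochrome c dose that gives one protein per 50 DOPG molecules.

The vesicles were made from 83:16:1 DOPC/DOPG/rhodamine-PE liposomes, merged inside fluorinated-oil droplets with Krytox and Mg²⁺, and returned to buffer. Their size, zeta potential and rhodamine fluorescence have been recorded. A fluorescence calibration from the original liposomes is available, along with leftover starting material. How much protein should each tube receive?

Measure the finished vesicles' DOPG by calibrated LC-MS with internal standards, then divide that molar amount by 50. Droplet processing retains dye and DOPC about a third as well as DOPG, so the fluorescence calibration would make your dose roughly threefold too low. The membrane may also exceed 35% DOPG. If 16% matters, measure each lipid's final/initial ratio relative to DOPG, divide its target fraction by that retention, and normalize to obtain a new starting mix, probably near 6% DOPG. This adjustment is unproven, so assay the replacement batch before dosing.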